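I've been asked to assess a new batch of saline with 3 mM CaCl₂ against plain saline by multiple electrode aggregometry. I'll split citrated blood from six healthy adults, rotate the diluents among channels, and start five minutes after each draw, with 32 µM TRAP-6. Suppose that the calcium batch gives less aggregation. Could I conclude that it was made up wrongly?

A weak channel is the obvious worry, but the rotation deals with that.

The real limitation is that two different preparations get a single test condition. Whichever is further from its own optimum will look worse than it is. Enzymes that digest plant walls show this well, since a perfectly good one can seem dead when assayed at a pH that suits its rival.

My equivalent of pH is the age of the blood. Testing so early works against calcium, and I could throw away a good batch.

Even correctly made calcium diluent, which helps in rested citrated blood, gives a TRAP response about 30% depressed at five minutes. Plain saline has reached its full response by then and appears to do better. The mechanism hasn't been established, but the supposed result would be no evidence of a fault. I'll keep some of each sample and repeat both diluents at 30 minutes, alongside a trusted calcium batch. A sound new batch should match that one, and modestly exceed saline.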